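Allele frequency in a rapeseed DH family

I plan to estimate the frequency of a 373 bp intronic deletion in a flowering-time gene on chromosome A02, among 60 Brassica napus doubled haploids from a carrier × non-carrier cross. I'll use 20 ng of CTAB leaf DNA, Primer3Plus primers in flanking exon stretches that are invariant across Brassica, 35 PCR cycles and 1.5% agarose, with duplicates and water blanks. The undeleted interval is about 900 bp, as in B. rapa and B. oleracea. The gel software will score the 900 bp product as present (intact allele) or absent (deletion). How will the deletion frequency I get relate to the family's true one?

Brassica napus carries an A genome from B. rapa and a C genome from B. oleracea. Primers in exon stretches that are invariant across Brassica will amplify both the A02 gene and its C-genome counterpart, and the intact interval is about 900 bp in each. A doubled haploid is homozygous at each locus, but it still has both subgenomes.

Non-carriers will therefore give a 900 bp band, while carriers will give about 527 bp from A02 plus 900 bp from the C copy. The shorter product may be brighter, but the longer one should remain visible, so the software will call essentially every line intact. Duplicates will agree and blanks will be clean without revealing the mistake.

Your estimated deletion frequency will be near zero, whereas the true value should be near 50%, or roughly 22–38 of the 60 lines without segregation distortion. Score the presence of the 527 bp band instead, or use A02-specific primers, and run both parents alongside.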